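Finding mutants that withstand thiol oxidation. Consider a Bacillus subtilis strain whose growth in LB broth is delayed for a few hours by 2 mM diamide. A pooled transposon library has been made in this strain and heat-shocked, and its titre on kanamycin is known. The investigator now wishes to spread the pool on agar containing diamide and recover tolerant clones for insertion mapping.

Calibrate the agar separately, because a dose that merely delays broth growth can prevent all colonies. Liquid cultures probably consume diamide collectively, while diffusion keeps isolated cells exposed. Pour fresh plates at 0, 50, 100, 200, 300 and 400 µM, matching the screen's heat shock, antibiotic and inoculum. Choose the dose giving discrete colonies without satellites after 40 hours at 37 °C. Expect a narrow window near 200 µM: half may admit satellites, and double may permit nothing. These values rest on one strain, so repeat the pilot whenever conditions change.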